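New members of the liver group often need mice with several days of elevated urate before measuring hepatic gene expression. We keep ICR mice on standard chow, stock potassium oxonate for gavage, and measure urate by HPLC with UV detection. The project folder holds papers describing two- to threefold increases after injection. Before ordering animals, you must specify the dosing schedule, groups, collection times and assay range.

1. Take effect sizes only from work matching your species, strain, route, dose, duration, purine intake and sampling time. Scaling from injections can predict a rise you will never detect. In chow-fed ICR mice, oral oxonic acid at 1.5 g/kg twice daily for one to three days can give a treated-to-saline ratio near one at four hours, probably because some uricase stays active.

2. Choose a candidate regimen. Including 1.5 g/kg inosine in each dose supplies precursor and gives about 120 µM, merely the bottom of the normal human range. Inhibitor alone can also work: oral potassium oxonate at 250 mg/kg daily for seven days can raise serum urate in male Kunming mice fasted before sampling. Check for the kidney injury that accompanies it, and establish the size and timing of the rise yourself.

3. Pilot before committing, since findings are mixed and each strain's expectations rest on one laboratory. Include saline and inhibitor groups, plus inosine and combination groups if applicable. Sample at about one, two, four and eight hours to separate a missed peak from no effect.

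4. Compare the combination with inhibitor alone when attributing expression changes to urate, because both share the inhibitor background. The inosine group reveals the precursor's own effects.

5. Make sure saline and inhibitor-only samples are quantifiable, since your comparisons depend on them. Start with a top standard near 300 µM (1 µg/mL equals 5.95 µM), and adjust both ends after the pilot.

6. Preserve plasma by diluting it immediately in ice-cold 5% perchloric acid, and measure within a day. Make urate stocks fresh at about 0.5 mg/mL, because alkaline 5 mg/mL stocks can crystallize during long refrigeration.

7. Measure liver urate at harvest. Tissue may not follow plasma, and plasma itself returns toward baseline one to three days after dosing ends.

Do not extend these expectations to injections, chronic feeding, purine-rich diets or rats.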